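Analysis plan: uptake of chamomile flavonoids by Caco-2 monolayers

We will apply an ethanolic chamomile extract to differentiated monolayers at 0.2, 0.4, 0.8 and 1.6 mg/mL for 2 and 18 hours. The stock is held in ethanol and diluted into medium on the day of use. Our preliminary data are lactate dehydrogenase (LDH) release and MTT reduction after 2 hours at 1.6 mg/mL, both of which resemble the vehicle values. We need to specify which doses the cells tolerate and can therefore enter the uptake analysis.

LDH readings arise when the enzyme escapes through damaged membranes, and that damage depends on what actually reaches the cells. When an ethanolic stock meets medium, harmful hydrophobic constituents may precipitate at high doses yet stay available at lower ones. Leakage can then follow a bell-shaped curve, with injury at a quarter or an eighth of an apparently harmless dose. The preliminary result therefore clears none of our lower doses, and each will be tested directly.

1. We will run seven twofold concentrations together, from 0.025 to 1.6 mg/mL, reaching eightfold below the lowest working dose.

2. Dilutions will be prepared in ethanol and added to medium in equal volumes. Every plate will carry vehicle and full-lysis controls.

3. Cell-free mixtures will be read at 370 nm before and after a brief, slow centrifugation. Percentage loss is 100 × (before − after) / before. Loss that increases with dose will be taken as precipitation. We will not try to rescue such doses by clarifying them, since this does not restore the lost constituents.

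4. LDH will be measured at both 2 and 18 hours, because longer contact can lower the damaging dose severalfold. Percentage release is 100 × (treated − vehicle) / (lysis − vehicle).

5. MTT will be measured on the same monolayers after washing. It can stay high in leaking cells during short exposures, so it will never override LDH.

6. For each time, we will plot release against dose and accept only tested doses below the first that exceeds 10%. Low readings beyond that failure will not count as tolerance. If 0.025 mg/mL fails, we will extend the series downward.

7. We will add extract to cell lysate to check for assay suppression, then confirm tolerance by measuring LDH in the uptake wells themselves.

Evidence for the reversal is narrow, and precipitation is not its proven cause. Chamomile may respond monotonically, which this series will reveal.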